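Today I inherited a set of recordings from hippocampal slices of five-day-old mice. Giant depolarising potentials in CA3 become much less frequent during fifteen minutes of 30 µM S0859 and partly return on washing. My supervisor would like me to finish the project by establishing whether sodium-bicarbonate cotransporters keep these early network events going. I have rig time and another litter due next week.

These events lean on depolarising GABA, so anything that blocks GABA-A receptors could thin them out. S0859 can block those responses completely at 50 µM in culture. Its potency at 30 µM in slices is not established, and washing could reverse either action. I need my own measurement.

I'll use next week's pups at five days old and keep the fifteen-minute exposure. With tetrodotoxin in the bath, I'll apply focal isoguvacine at 30 µM through baseline, drug and wash. Whole-cell recordings at several potentials, with chloride fixed and pH well buffered, will let me fit I = g(V − E_GABA). If 1 − g_drug/g_baseline exceeds vehicle rundown, I'll reproduce that degree of block with gabazine and see whether the events become equally rare.

Then I need transporter deletion or knockdown, checked by pH recovery. I'll claim a cotransporter role only if that reduces the events while sparing GABA-A conductance. For now, my draft will say that S0859 lowers event frequency and that we cannot yet tell receptor inhibition from transport inhibition.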